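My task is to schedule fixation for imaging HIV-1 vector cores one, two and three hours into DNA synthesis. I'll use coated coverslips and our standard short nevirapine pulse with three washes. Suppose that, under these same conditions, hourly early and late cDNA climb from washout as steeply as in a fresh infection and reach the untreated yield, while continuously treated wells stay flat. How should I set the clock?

Timing from the removal of an inhibitor gives me pause, since cells can stay blocked in clean medium. After four hours of 10 μM nevirapine and a simple medium change, 293T cells make little cDNA for hours, and my images would carry the wrong times.

But that mistake needs a delayed or partial restart, and the cDNA curves for this protocol exclude both. They measure synthesis directly, over the hours I care about, and the continuously treated wells rule out leakage.

I'll call the last wash time zero, and fix coverslips one, two and three hours later.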